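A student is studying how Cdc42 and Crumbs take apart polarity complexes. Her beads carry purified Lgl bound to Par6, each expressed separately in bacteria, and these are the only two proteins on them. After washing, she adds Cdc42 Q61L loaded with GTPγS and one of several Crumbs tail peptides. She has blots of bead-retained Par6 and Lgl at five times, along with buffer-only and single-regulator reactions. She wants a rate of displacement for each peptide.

These curves arise as individual Par6 molecules leave Lgl and are removed with the supernatant. Each blot lane counts those still attached, so the shape of the curve depends on the state of the complexes at the start and on the steps needed to separate them.

That starting state can mislead when the complex contains aPKC and release is driven by ATP. The stalled kinase probably holds ADP in cells but behaves as mostly empty after isolation. ATP then bypasses the slow ADP departure that the regulators seem to promote, and Mg-ADP must be supplied beforehand to reveal their effect.

Here the beads hold only Lgl and Par6. There is no kinase pocket to empty and no phosphorylation step, so ADP loading would restore nothing. Adding regulators directly to washed beads was appropriate, and the ordinary analysis applies.

Suppose that peptide is in excess, rebinding is negligible, and each releasable complex has a constant probability k per unit time of separating. If a fraction P never separates, the retained fraction obeys dF/dt = −k(F − P). Integrating from F(0) = 1 gives F(t) = P + (1 − P)exp(−kt), and differentiating at zero gives an initial displacement rate of k(1 − P).

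1. Quantify both bands within the linear range of detection, and subtract background.
2. Divide Par6 by Lgl in each lane to correct for bead recovery, then divide by the time-zero ratio.
3. Fit k and P for each independent reaction. If a curve never approaches its plateau, use the early slope, since the two parameters will be poorly determined.
4. Compare initial rates with buffer alone, which measures spontaneous loss, and with the single-regulator reactions to assess cooperation.
5. Inspect the residuals, and sample earlier if most of the loss precedes the first point. If all peptides look alike, repeat at lower concentrations to check for saturation.

The resulting rates describe displacement of Par6 from Lgl at the concentrations tested.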